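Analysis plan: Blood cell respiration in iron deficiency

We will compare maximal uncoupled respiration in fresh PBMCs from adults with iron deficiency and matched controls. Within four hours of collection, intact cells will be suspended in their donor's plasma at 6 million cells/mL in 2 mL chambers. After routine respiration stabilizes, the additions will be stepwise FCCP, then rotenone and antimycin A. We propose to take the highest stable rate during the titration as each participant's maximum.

The cells remain intact throughout, and no digitonin enters the chamber. Choosing a titration peak is misleading when it sets the digitonin dose for permeabilized PBMCs, because that response is biphasic and the peak dose depresses uncoupled capacity below ADP-stimulated capacity. Such assays need full runs to find a dose at which both are high and about equal. Here there is neither a detergent dose nor an ADP-stimulated state, so the FCCP maximum will be used as proposed.

FCCP will be added in small increments until another addition produces no increase. We will subtract the rate after rotenone and antimycin A from the highest stable rate and express the difference per million cells. Routine respiration will receive the same correction. Runs that never reach a clear maximum will be repeated where cells permit, and all exclusions will be reported.

The primary estimate will be the mean difference within matched pairs, with a 95% confidence interval. It will be described as the uncoupled capacity of intact cells using their available substrates.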